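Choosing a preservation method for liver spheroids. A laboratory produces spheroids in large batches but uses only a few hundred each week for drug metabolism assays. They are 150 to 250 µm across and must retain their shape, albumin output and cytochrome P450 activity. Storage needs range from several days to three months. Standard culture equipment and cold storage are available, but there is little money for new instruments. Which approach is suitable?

I would slow-freeze most of each batch in weekly aliquots and keep the first two weeks' supply in culture. Use low-attachment plates, one spheroid per well to prevent fusion, and change half the medium every two to three days.

Freeze soon after compaction, ideally below 200 µm, since larger spheroids suffer more core damage. Equilibrate a few hundred per vial for 15 to 20 minutes on ice in 1 mL of CryoStor CS10 or, more cheaply, medium with 20% serum and 10% DMSO. Cool overnight at −80 °C in a passive freezing container, then transfer to vapour phase nitrogen. Borrow tank space if necessary, as function declines at −80 °C. Containers do not all give the intended 1 °C per minute, so first log yours with a borrowed probe in a dummy vial: −10 to −40 °C should take about 30 minutes.

Thaw quickly at 37 °C, dilute gradually and let the spheroids settle, handling them with BSA-coated wide-bore tips. Allow three to five days of recovery before assays.

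Trial a few vials first, comparing shape, ATP, albumin and P450 activity with fresh spheroids on days 1 and 4, since freezing injury can take days to show. Freeze about 50% extra to cover losses. If recovery is poor, as it can be with primary hepatocytes, make spheroids weekly from frozen single cells, allowing five to seven days.

For a pause of two or three days, University of Wisconsin solution at 4 °C is also worth testing. Vitrification can preserve function well but is laborious for large batches.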